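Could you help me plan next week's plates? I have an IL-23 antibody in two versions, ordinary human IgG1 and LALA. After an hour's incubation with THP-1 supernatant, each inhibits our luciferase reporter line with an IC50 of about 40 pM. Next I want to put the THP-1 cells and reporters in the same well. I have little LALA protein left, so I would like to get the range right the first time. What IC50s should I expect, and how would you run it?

Expect about 40 pM for the ordinary IgG1 and about 400 pM for LALA, allowing for 200-800 pM.

Your supernatant assay gave the antibody an hour's head start. In a shared well, it must catch fresh, locally concentrated IL-23 for hours, which appears to be harder even at the same bulk concentration. Wild-type IgG1 makes up the loss by binding CD64 on the producers and capturing cytokine there. If you assumed that LALA would stay at 40 pM and wild type would improve, both predictions could be tenfold too low.

1. Repeat the premixed titration with your current antibody lots, using the same luciferase readout, to establish baselines.
2. Prime THP-1 cells overnight with 10 ng/mL IFNγ and confirm CD64 by flow cytometry.
3. Prepare twelve threefold dilutions starting at a final 80 nM, which is 100 times the highest expected IC50.
4. Seed 250,000 THP-1 cells and 20,000 reporters per well of a 96-well plate. Add antibody together with 8 µg/mL R848.
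5. Read at the peak found in an antibody-free time course, probably around 16 hours.
6. Fit four-parameter curves, check that both plateaus are present, and average log IC50s across experiments. Report each version's shift from its baseline as well as the LALA-to-wild-type ratio, since the ratio alone hides which one moved.

Your matched pair should differ only in co-culture. If you have a second clone, swap its Fc too. Measure IL-23 transcripts to check that neither version changes production, and try blocking CD64, which should push wild type toward the LALA value.

Treat these numbers as range-finding estimates. They rest on one cytokine and one producer line, the explanation is inferred, and the blockade prediction is untested in co-culture. Human serum could reduce the wild-type advantage because its IgG competes for CD64, and clinical benefit is unproven.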